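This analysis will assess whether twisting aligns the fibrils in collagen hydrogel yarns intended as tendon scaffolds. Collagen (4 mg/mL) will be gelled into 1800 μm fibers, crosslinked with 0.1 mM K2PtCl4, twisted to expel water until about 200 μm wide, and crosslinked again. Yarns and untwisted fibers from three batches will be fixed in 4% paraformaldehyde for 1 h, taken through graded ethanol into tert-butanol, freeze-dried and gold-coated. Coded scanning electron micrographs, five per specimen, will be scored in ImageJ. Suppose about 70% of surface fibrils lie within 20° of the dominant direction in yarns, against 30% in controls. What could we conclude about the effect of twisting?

We could conclude that the twisting process, including the compaction it causes, aligns the surface fibrils, provided the difference appears in all three batches. Randomly oriented fibrils would put about 22% within a 40° window, and choosing the dominant direction afterwards raises that somewhat. The controls at 30% are therefore close to random, while 70% is strong alignment.

Dehydration could in principle rearrange fibrils, but both groups are crosslinked and fixed first, and freeze-drying from tert-butanol largely avoids the surface tension that pulls fibrils into bundles. The watery controls are also the more vulnerable to collapse, and they remain nearly random, so preparation is an unlikely source of a 40-point gap. Twisting supplies a ready explanation, because it stretches the surface along a helix while narrowing the fiber ninefold.

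We will average the five micrographs for each specimen, compare yarns with controls within each batch, and give the dominant angle relative to the yarn axis. The result will be reported as twist-induced alignment of surface fibrils.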